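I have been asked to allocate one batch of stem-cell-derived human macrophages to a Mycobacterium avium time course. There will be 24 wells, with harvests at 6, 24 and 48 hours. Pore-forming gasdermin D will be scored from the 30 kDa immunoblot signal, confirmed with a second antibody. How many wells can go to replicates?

Before dividing them up, I notice that identity rests on one coordinate. Anything sharing that coordinate is silently added to the expected substance. In spectra of mouse lumbar cord, the peak conventionally assigned to myo-inositol is probably mostly glycine, which resonates almost on top of it.

A second gasdermin fragment would similarly inflate my signal, perhaps making activation seem to start early, and replicates would only repeat the error. Mycobacteria-infected THP-1 cells can produce such a pair. Two antibodies see both bands, but only the upper matches the pore-forming fragment. I don't know whether my cells do this, so I must reserve material to find out.

Triplicate infected and uninfected wells at three times take 18. The other six will provide reference lysate, starting with 100 ng/mL LPS for four hours and 20 µM nigericin for 30 minutes. After confirming cleavage, I will load it on every gel, resolve bands 1–2 kDa apart, and score only the one that runs with it.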